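An antibody cocktail is often used to identify which mitochondrial respiratory complexes a patient's cells lack. It represents complex IV by a single subunit. When mitochondrial ribosomes are defective, that subunit can persist, possibly because it turns over slowly, even as other subunits and enzyme activity drop.

When one component reports for a larger whole, failures elsewhere can go unseen, so function may be overestimated.

**Worked case**

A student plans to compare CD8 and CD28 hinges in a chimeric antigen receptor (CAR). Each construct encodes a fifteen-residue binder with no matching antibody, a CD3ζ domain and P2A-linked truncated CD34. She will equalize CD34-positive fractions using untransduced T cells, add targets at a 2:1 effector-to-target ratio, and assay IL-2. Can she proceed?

CD34 is her lone subunit, reporting for a fully equipped cell. The resemblance is one of inference, since nobody knows why a CAR sometimes fails to accumulate alongside its linked marker, or how often. It can nevertheless happen with one hinge construct and spare the other. Her matched cultures would then contain very unequal amounts of receptor, and she would report a signalling difference between hinges.

She should first detect the CAR by western blot. Around day five, she needs about five million cells per construct, untransduced controls, a reducing gel and an antibody to cytoplasmic CD3ζ. The CAR runs above the endogenous 16 kDa band. Comparable signals, adjusted for loading and marker-positive fraction, justify her normalization. A missing or faint band calls for sequencing the plasmid and testing a marker-free version.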